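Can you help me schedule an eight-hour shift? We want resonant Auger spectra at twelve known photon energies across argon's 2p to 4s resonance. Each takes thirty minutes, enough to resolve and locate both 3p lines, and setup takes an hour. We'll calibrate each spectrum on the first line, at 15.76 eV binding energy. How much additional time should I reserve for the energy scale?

That depends on whether a reference familiar from direct ionisation stays identifiable on resonance. In molecules it may not. Motion of the nuclei in the core-excited state can shift intensity away from the vibrational origin, so the wrong peak gets its label and kinetic energies come out high. A molecular run therefore needs time to compare bands and find the most stable envelope.

Argon, being a single atom, has no vibrations to receive that intensity. Its two 3p lines may change in relative height, but their binding energies are fixed and you can locate both.

You need no additional time. Put the first line at the photon energy minus 15.76 eV in each spectrum, and book six hours for acquisition and one for setup, leaving one spare.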